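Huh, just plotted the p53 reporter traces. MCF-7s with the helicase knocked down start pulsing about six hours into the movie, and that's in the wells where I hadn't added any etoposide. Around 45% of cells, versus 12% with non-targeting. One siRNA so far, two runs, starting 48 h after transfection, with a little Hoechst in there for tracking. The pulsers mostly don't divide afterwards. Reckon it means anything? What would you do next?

It could, but my first guess is that the knockdown sensitizes cells to Hoechst plus imaging light, which together damage DNA. After 48 hours of knockdown, spontaneous damage should have them pulsing from the first frames, so that six hour delay is suspicious. The alternatives are real replication stress from losing the helicase, or an off-target effect. The arrest fits all three.

Next, run both siRNA and control with and without Hoechst and its excitation, and start filming a duplicate set six hours later. If onset follows the start of imaging and disappears without Hoechst, you have your answer. Fix undyed, unimaged wells at 48 and 60 hours for p53, p21 and 53BP1 foci, after 30 minutes of 10 µM EdU. More foci and p21 there would show that the stress exists without the microscope.

Include two independent siRNAs and confirm knockdown, then try an siRNA-resistant rescue if they agree. For tracking, use a fluorescent H2B or brightfield, since SiR-DNA can also cause damage.

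Meanwhile, check your existing traces. Pulses about 5.5 hours apart fit the usual damage response, and onset just after mitosis suggests damage carried over from the previous S phase. If it does prove imaging dependent, a low-dose etoposide titration without Hoechst will tell you whether it's a broader damage sensitivity worth chasing.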